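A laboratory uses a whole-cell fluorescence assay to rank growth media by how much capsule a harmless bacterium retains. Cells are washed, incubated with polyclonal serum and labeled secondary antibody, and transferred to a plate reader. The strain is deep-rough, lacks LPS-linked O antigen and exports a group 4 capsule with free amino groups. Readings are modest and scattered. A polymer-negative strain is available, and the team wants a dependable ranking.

Start with what reaches the reader. With antibody in excess, the background-corrected signal is approximately S = k × N × C × R × E. Here k is a detection constant, N is the number of cells read, C is the starting capsule per cell, R is the fraction retained, and E is the fraction still recognizable.

Ranking C requires the other factors to stay comparable. Live staining protects E, but leaves R exposed to every spin and resuspension. For loosely attached polymer, R can be small and variable, and averaging more wells cannot remove the resulting underestimate.

Formaldehyde probably raises R by joining the polymer's amino groups to nearby chains and proteins. It might also lower E, but polyclonal binding can persist. Treatment helps whenever the product R × E rises. Because discarded polymer cannot be reattached, fixation has to precede washing. The procedure follows:

1. Collect mid-log cells with a single gentle spin, omitting preliminary washes.
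2. Bring them to 2 × 10^7 cells/mL in PBS plus 0.5% formalin. Exclude Tris, glycine and BSA, which compete for formaldehyde.
3. Shake overnight at room temperature, then wash away the fixative.
4. Incubate for an hour at 4°C with serum titrated against the polymer-negative strain.
5. Wash in PBS with 1% BSA and apply secondary for an hour on ice.
6. Wash, post-fix for 20 minutes on ice in 4% formalin, and transfer equal cell numbers in PBS to the plate.
7. Read and subtract the matching secondary-only value.

The equation supplies no universal correction, and the evidence is limited to one polymer. Test the tradeoff on live and fixed portions of independent cultures, each with polymer-negative and unrelated-serum controls. Retain fixation if S increases and steadies without raising the controls. If S falls, suspect a loss in E and reduce the fixation time.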